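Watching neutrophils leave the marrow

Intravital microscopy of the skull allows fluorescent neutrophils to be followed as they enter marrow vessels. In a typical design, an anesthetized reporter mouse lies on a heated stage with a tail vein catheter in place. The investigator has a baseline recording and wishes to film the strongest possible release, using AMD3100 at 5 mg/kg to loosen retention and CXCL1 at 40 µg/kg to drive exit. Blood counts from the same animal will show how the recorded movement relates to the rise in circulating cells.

The usual way to start such a recording is to push all agents through the catheter in one bolus, but with this pair that can kill the mouse rapidly. Wild-type animals are also at risk, and tolerance of each dose alone is no assurance. The same doses have been tolerated when separated in time, so build the recording around two injections.

1. Agree on humane endpoints and pilot the procedure in a few mice, using the intended anesthetic and routes.
2. Collect a small baseline blood sample.
3. Give AMD3100 and flush the catheter with saline, so that none remains to enter with the next injection.
4. **Wait 20 minutes, and then inject CXCL1 intravenously from a separate syringe.** Mark this frame as time zero.
5. Watch the animal continuously, especially its breathing, because anesthesia hides behavioral signs. If it deteriorates, stop, apply the endpoints, and reconsider dose, route and interval.
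6. Put control and single-agent mice through the same timetable, substituting vehicle as needed.
7. Sample blood at one, two and three hours. Calculate fold mobilization as the absolute neutrophil count divided by that mouse's baseline. Report both values, since a low baseline inflates the ratio.

Either agent alone raises counts roughly eightfold. The staggered pair is roughly additive, giving about 10 to 14 times baseline, so begin by diluting those samples about twice as much.

Evidence for the lethal interaction is sparse, its mechanism is unknown, and experience varies among laboratories. The risk is unquantified in unirradiated mice and may not extend to lower doses, subcutaneous delivery or other CXCR2 agonists. Shorter gaps and the reverse order cannot be assumed safe. The pilot should therefore establish locally that combination animals remain stable and reach higher counts than either single-agent group.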